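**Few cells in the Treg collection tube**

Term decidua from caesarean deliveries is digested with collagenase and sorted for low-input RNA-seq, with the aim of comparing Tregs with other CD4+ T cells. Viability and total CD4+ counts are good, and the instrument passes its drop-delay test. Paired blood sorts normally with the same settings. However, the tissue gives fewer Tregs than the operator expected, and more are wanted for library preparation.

**Possible cause:** A blood-derived gate rejects CD127-positive decidual Tregs.

**Remedy:** Stain for CD26 and switch the tissue gate to CD25-high CD26-low, accepting any CD127 level. Leave blood on CD25/CD127. Below a small gap, collect all CD25-low/intermediate tissue cells as conventional. Do not top up the Treg tube with their PD-1-high members, which are most likely conventional effectors.

**Verification:** Gains are uncertain and inconsistent across laboratories. Identify FOXP3+ Helios+ cells in fixed surplus digest, and adopt the change if it captures more of them at acceptable purity.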